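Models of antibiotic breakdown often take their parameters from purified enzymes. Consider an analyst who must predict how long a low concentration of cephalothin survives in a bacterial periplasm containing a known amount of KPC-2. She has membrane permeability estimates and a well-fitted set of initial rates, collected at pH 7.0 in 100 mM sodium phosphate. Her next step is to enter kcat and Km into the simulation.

Those constants would make the drug appear too durable. Phosphate is a competitive KPC-2 inhibitor (Ki ≈ 7 mM), and even the customary 50 mM raises Km severalfold without spoiling the fit. The analyst should obtain baseline constants in 10 mM HEPES plus 150 mM NaCl, then measure curves at 10 to 100 mM phosphate, with NaCl keeping ionic strength constant. Fitting Km,app = Km(1 + [phosphate]/Ki) lets her supply the model with an apparent Km for the phosphate level she expects in the cell, roughly 10 mM.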